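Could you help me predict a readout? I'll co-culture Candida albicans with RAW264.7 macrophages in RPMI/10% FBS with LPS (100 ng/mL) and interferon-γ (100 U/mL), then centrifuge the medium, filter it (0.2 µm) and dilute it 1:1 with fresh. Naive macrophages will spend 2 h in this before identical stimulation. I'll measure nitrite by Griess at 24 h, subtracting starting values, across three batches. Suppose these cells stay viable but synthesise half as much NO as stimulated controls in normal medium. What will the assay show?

If this experiment gave a wrong answer despite good viability, standards and agreement between batches, the hidden step would be the conversion of NO into measurable nitrite. Griess does not detect nitrate, so conditioned medium that diverted more NO to nitrate would exaggerate the inhibition.

The obvious agent is Candida flavohaemoglobin, which oxidises NO to nitrate. However, it is intracellular and needs NAD(P)H, and centrifugation and filtration remove the fungi. Any enzyme released by lysis would be diluted and poorly supplied with reductant. Turning a true 50% into an apparent 25% would require diversion of half the remaining nitrite yield throughout the incubation, which is unlikely in this filtrate.

A second possibility is nitrite carried over from the stimulated co-culture. Uncorrected, this could mask much of the decrease, but nitrite is fairly stable in cell-free medium near neutral pH, and subtracting starting values removes its contribution. Carried-over LPS and interferon-γ could also start induction 2 h early, but any effect on synthesis is already included in the assumed halving.

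The assay should therefore show about half the control's net nitrite accumulation. For illustration, if controls gain 40 µM, treated wells should gain about 20 µM. Their raw readings will be higher by whatever nitrite was present initially, so the baseline-subtracted values are the ones to compare.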